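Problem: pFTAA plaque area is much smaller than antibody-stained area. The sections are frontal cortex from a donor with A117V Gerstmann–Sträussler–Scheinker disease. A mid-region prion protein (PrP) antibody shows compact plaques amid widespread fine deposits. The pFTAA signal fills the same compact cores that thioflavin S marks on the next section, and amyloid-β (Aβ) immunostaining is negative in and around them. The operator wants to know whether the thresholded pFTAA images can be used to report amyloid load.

Yes, threshold the pFTAA images as usual. This dye misleads when it fails to label true cores and lights something else. That can happen in F198S cerebellum, where thioflavin-positive cores stay dark inside a fluorescent rim that is probably Aβ. Here, pFTAA fills the cores identified by thioflavin S and the PrP antibody, as expected in A117V neocortex, and there is no Aβ rim to contaminate the mask. Nothing calls for a change of dye.

The difference in area has an ordinary explanation. The antibody detects diffuse, nonamyloid PrP as well as amyloid, so it should cover more of the section.

Outline the cortex to be sampled, and exclude folds, tears and autofluorescent pigment. Set a threshold against background and apply it consistently to images taken with the same settings. Calculate amyloid load as 100 × core area / sampled tissue area. Report total PrP-immunopositive area as a separate measurement, and do not lower the fluorescence threshold to make the two figures agree.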